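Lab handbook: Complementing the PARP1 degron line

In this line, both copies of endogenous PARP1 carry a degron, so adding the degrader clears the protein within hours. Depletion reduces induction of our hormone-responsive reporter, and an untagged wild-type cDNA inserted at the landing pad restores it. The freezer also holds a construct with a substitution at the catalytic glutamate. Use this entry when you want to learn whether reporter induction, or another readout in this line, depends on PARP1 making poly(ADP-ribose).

The usual approach is to insert the catalytic mutant and read failed rescue as a need for polymer synthesis. That test favors a catalytic explanation, because the substitution may also change conformation or partner binding. Normal expression does not exclude this, and another active-site mutant may share the defect.

1. Inactivate PARP1 from a second domain. This step matters most. Alongside the catalytic mutant, make zinc-finger variants that impair activation by DNA breaks. Prefer single DNA-contacting residues to zinc ligands, which hold the fold together. Different routes to inactivity are less likely to share side effects.
2. Make a fragment without the catalytic domain, since it cannot retain activity. Keep the interaction domains whole, because cutting into one could prevent rescue for an unrelated reason.
3. Express every construct without the degron, match the levels, and degrade the endogenous protein. Include wild type and empty vector to define full and absent rescue.
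4. Measure damage-induced poly(ADP-ribose) for each variant in these depleted cells, because a designed defect may be incomplete. Empty vector shows the background from related enzymes.
5. Tabulate activity beside rescue for each readout. One verified inactive variant that rescues argues that catalysis is dispensable even if the others fail, since a protein can fail for many reasons. Failure of every route makes a requirement more plausible without proving it. A lone failing mutant leaves the question unresolved.
6. Challenge any rescuer. Its catalytic site may be intact, and a bulk blot can miss weak or selective modification. Use a more sensitive assay, and seek stronger confirmation by testing the fragment in knockout cells.
7. Run co-immunoprecipitations before blaming a failure on altered partner binding, because the rescue pattern alone cannot establish that explanation.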